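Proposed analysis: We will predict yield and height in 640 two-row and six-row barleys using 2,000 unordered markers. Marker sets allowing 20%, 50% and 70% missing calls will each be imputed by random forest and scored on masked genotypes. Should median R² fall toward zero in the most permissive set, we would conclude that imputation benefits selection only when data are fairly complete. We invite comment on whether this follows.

Review: The proposal measures fidelity item by item, then draws a conclusion about a model that blends all the items. The two need not even move in the same direction. Blending probably rescues information that is spread too thinly to register in any single item, so a falling score can accompany a rising benefit.

In your 20% set, observed calls dominate the estimated relationships, leaving an imputer little to improve. In the 70% set, mean filling drags lines strongly toward the panel average, and even feeble estimates may preserve some kinship. You therefore risk getting the conclusion backwards, recommending forests where they are unnecessary and abandoning them, or the sparse markers, where they would pay.

The known pattern in comparable crop panels is that means suffice up to about 20% missing, while multivariate methods gain most at up to 70%, despite the poorest recovery. Near-zero R² would not establish that imputation had failed you. Please make trait prediction the deciding endpoint. At each threshold, impute all 640 lines together without phenotypes, and prepare a mean-filled counterpart. Evaluate all six matrices on a common set of repeated folds. Because gains vary and can vanish, choose the imputer and threshold for each trait separately, checking accuracy within each row type.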